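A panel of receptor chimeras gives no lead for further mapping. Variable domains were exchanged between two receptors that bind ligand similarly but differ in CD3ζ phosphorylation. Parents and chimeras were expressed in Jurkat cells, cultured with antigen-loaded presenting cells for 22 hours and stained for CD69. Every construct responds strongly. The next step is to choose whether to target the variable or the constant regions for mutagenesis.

Repeat the assay with a 4-hour stimulation before choosing a region. By 22 hours, weak and strong constructs may all have reached maximal CD69, concealing the effect of a swap. Four hours is not a proven optimum, so first verify that the parents separate while the stronger one's signal is still increasing. Then titrate antigen across the panel, leaving out chimeras with defective binding or poor 4-hour anti-CD3 responses. Compare the doses that produce equal CD69, and pursue the region whose exchange carries the greater sensitivity with it.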